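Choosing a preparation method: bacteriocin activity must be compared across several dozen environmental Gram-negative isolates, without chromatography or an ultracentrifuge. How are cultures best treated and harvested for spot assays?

Use mitomycin C induction followed by chloroform treatment of the whole culture. It scales well and recovers some of the cell-associated activity that plain supernatant misses.

- Dilute overnights 1:100 into 5 ml of LB, or King's B for pseudomonads, and shake at 25 to 30 °C to an OD600 of about 0.3.
- Split each culture and add 0.5 µg/ml mitomycin C to one half. Sensitivity varies, so first try 0.1 to 2 µg/ml on a few isolates.
- Shake for another four to six hours, or overnight for slow growers. Record OD at induction and harvest, since a fall indicates lysis.
- Reserve a 1 ml pellet in the freezer. Vortex the rest with about 5% chloroform in polypropylene tubes in a fume hood, and leave for 15 minutes.
- Spin at 10,000 to 15,000 g for ten minutes, take the aqueous layer, and let residual solvent evaporate.
- Spot 5 µl of fivefold dilutions on soft agar lawns of standardised density. Report the reciprocal of the last inhibitory dilution from three independent cultures, since zone diameter depends heavily on diffusion.

Include a known producer, each isolate on its own lawn, and medium containing mitomycin C taken through the whole procedure. Keep extracts at 4 °C and test within a day or two, as proteases erode activity and freezing can damage tailocins.

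Chloroform doesn't open every strain efficiently, so sonicate the reserved pellet and filter it before calling an isolate negative. Use 0.22 µm filtered supernatant without chloroform if you want only naturally released activity. Weak preparations can be concentrated with 60 to 70% saturated ammonium sulfate in an ordinary centrifuge, then desalted. Colony overlays are better for strains that produce only on agar.

Induction also wakes prophages, so inspect the dilution series closely. Phage resolves into individual plaques, while bacteriocin clearing fades evenly. Activity retained by a 100 kDa spin filter without plaque formation suggests a tailocin.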